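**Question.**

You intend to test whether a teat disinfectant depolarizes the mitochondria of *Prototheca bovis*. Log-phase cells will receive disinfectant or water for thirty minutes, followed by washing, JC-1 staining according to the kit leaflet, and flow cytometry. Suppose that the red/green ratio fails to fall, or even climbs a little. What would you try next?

**Model answer.** The test has been judged against an expectation imported from other organisms. Until an indicator has responded correctly to a known change, a disappointing result could belong to either the indicator or the sample. Raising the dose, or declaring the mitochondria unharmed, could therefore bury a real effect.

In the related *P. wickerhamii*, CCCP can raise the JC-1 ratio although it should abolish the potential. This is thinly documented and unexplained, and is only grounds for suspicion in *P. bovis*.

Next, run several CCCP concentrations beside the water and disinfectant samples, with identical staining and dye-free blanks. A clear fall with CCCP would provisionally support the usual reading. If its ratio stays level or rises, the disinfectant's increase means at most a possible perturbation, with no direction assignable. Then try another potential-sensitive probe, requiring it to pass its own uncoupler test.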